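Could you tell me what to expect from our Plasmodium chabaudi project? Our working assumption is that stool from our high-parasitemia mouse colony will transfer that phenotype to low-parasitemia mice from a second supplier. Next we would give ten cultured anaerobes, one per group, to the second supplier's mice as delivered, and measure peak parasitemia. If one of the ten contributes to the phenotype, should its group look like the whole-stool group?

It could look just like your saline group. With P. yoelii, a susceptible colony's Bacteroides fragilis fails to raise parasite burden in untreated resistant mice from another vendor, yet raises it in mice from its own colony made resistant with vancomycin. It probably needs partners found in that colony, although differences in dosing or engraftment could also account for this. For P. chabaudi, treat such a miss as a risk to check.

First find out whether an antibiotic both removes your colony's phenotype and depletes your ten candidates. Vancomycin at 0.25 g/L in the water for two weeks, replaced weekly, is a reasonable first attempt. If it does both, withdraw it, gavage each group with one isolate daily for eight days, and then infect. Run untreated and drug-only mice from that colony alongside, making sure that parasitemia stays low in the drug-only group. An active isolate may bring the peak back to about the untreated level.

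Put those treated colony mice first in your schedule, and keep any isolate whose only failure is in the second supplier's animals.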